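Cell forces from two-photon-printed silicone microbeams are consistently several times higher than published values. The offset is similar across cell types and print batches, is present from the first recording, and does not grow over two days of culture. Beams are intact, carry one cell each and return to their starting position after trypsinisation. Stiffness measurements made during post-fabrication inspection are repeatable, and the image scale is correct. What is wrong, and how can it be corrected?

Most likely, the stiffness was measured dry, while cells pull on wet beams. Slender printed IP-PDMS beams can become several times softer on immersion, possibly because shrinkage tension relaxes, and then change little in culture. That would give your constant offset.

1. Compare the same beams dry and in medium at 37°C, using a calibrated lateral probe over the deflections cells produce. Calibrate after the full preparation, since sterilisation or cracking of a plasma-oxidised skin could also soften them. Multiply existing forces by the wet stiffness divided by the original value, or use the measured curve if it bends. Measure this factor for your own resin and design.
2. Check the original loading direction and measure the cross-section by tilted SEM. Inspection usually presses vertically, whereas imaging tracks sideways deflection, and elongated voxels make narrow beams taller than they are wide. For an untensioned rectangular section, this inflates forces by (height/width) squared. The wet lateral calibration already corrects for it.
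3. If the offset remains, check the calibration against a reference cantilever, since a wrong probe constant gives repeatable errors. Also check that the calibration point matches where cells attach.

Don't replace or rescale the wet calibration with beam formulas or finite element models that omit built-in tension. They can underestimate stiffness severalfold and exaggerate stiffening at large deflections.

The recordings should be recoverable by reanalysis. If a lateral calibration in warm medium confirms the original stiffness, the difference may be real, because cell forces depend on substrate stiffness and geometry.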